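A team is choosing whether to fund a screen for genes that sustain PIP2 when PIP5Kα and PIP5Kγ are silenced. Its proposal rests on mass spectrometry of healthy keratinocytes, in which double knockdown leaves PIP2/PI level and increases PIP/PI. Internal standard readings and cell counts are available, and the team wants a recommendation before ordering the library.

First establish that PI per cell is stable, using its standard, the counts and a confidence interval. Each recovery-corrected signal reflects cell number times content, so ratio fold change equals lipid fold change divided by PI fold change. This knockdown can lower PI, though how generally is unknown, thereby masking PIP2 loss and mimicking PIP buildup. If PI shifts, calculate PIP2 per cell. Should that prove too noisy, call the result undetermined, postpone the screen, and titrate a PIP5K inhibitor for 30 minutes, checking PI again.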